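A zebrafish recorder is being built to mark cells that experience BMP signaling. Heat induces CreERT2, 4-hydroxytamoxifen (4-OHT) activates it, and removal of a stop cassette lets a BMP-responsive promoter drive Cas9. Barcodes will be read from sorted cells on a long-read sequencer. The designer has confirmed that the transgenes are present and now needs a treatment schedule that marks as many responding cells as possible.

Editing requires prior excision. If each transient CreERT2 burst unlocks a small fraction p of remaining cells, n bursts unlock 1 − (1 − p)^n, so n must be large. This idealization can overrate a few widely separated shocks, which barely outperform one.

Therefore, shock at 8 hours post-fertilization (37°C, 35 minutes) and maintain 10 µM 4-OHT afterward. From 24 hours, thermocycle embryos in individual PCR tubes through 16 rounds of 37°C for 25 minutes and 28.5°C for 45. Deletions will lengthen. The mechanism is inferred, so verify the gain against once-shocked siblings.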